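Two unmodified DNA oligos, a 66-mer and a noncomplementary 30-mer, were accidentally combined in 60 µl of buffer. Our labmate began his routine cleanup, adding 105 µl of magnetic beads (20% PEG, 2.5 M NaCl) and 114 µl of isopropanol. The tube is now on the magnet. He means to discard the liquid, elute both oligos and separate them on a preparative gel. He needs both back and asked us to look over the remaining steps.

He must save the liquid, because nearly all of his 30-mer is in it. His mixture contains 41% isopropanol and 7.5% PEG, which captures a 66-mer almost completely but only a few percent of a 30-mer. Shorter strands need considerably more alcohol, so the beads have already done most of the separating.

He should transfer the supernatant to a fresh tube, then wash the beads and elute the long oligo. To capture the short one, he should bring the supernatant to 54.5% isopropanol without changing the PEG concentration. The calculation uses the original sample volume: 60/(0.625 − 0.545) gives 750 µl in total. That requires 281 µl of beads (0.375 × 750) and 409 µl of isopropanol (0.545 × 750). Subtracting his earlier additions leaves 176 µl of beads and 295 µl of isopropanol to add before binding, washing and eluting again.

Even then, he should expect only somewhat more than half of the 30-mer, accompanied by any 66-mer missed in the first round. Recovery with his particular beads may differ, so he should quantify both fractions by fluorometry and inspect a little of each on a denaturing gel.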